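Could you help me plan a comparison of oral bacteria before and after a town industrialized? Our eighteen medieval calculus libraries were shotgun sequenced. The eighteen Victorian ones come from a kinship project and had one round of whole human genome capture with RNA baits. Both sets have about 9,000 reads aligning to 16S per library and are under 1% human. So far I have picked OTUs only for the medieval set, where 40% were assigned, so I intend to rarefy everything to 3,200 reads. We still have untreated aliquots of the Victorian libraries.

Hold off on 3,200, because that threshold could discard most of your Victorian group. Captured calculus can lose about half its OTU assignment rate. Matching 16S counts and low human content do not rule this out, and neither would longer human fragments.

Multiply the 16S count by the shotgun assignment rate and then by the fraction of that rate retained after capture. Borrowing your medieval rate for now, expect 9,000 × 0.40 × 0.5 = 1,800 assigned reads.

The 0.5 has only narrow support, so shotgun sequence several untreated Victorian aliquots and run both versions through one pipeline. Divide each captured assignment rate by its shotgun counterpart to get your own factor.

Then set the threshold from the counts actually assigned. If you need 3,200, plan on roughly doubling the Victorian sequencing, but first examine duplication, which capture can raise steeply.

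At equal depth, phylum proportions should be little affected by capture. Because treatment coincides with period in your design, use the pairs to validate genera, diversity, and functional profiles before attributing any such difference to industrialization.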